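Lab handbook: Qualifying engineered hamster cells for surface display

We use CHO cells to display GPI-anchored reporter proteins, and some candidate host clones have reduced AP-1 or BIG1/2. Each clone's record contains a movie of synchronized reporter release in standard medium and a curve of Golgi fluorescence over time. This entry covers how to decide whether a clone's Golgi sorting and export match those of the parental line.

The usual test passes clones with normal Golgi decay, but microtubule-dependent tubules can drain apparently unsorted cargo and conceal a defect.

1. Test clone and parent with and without 10 µM nocodazole, maintained from four hours before release, to remove that route.
2. Confirm parental export, because masking is known mainly from HeLa cells.
3. Compare clone-to-parent ratios of exit time constants, because a larger ratio in nocodazole suggests a bypass.
4. Co-release normally separate cargoes with microtubules intact, because shared tubules suggest missorting even at normal speed.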